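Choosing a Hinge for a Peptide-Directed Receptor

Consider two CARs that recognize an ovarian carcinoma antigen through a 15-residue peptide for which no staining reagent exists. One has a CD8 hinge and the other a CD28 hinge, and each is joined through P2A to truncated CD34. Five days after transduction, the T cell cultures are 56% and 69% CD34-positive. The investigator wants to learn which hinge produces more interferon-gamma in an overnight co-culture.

These percentages arise because one transcript yields two separate proteins, of which only CD34 is stained. The receptor may fail to accumulate in one construct while its marker remains plentiful. Matching CD34 percentages would then disguise missing protein as a hinge effect. The frequency of such failures is unknown, so every final construct needs a western blot before normalization.

Lyse about five million washed cells per culture, including untransduced cells from the same donor. Resolve equal protein amounts under reducing conditions, and probe for cytoplasmic CD3ζ, with GAPDH in a separate channel. Endogenous CD3ζ runs near 16 kDa, and the CAR at roughly 0.11 kDa per residue plus glycosylation. Divide unsaturated CAR signal by GAPDH signal and then by the CD34-positive fraction. This approximates total receptor per transduced cell, without establishing surface display.

Comparable values justify equalizing the cultures with untransduced cells, whereas substantially different values confound the comparison. A nearly absent CAR calls for plasmid sequencing and retesting without the marker cassette. Compare the hinges only in a shared format in which both receptors are expressed.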